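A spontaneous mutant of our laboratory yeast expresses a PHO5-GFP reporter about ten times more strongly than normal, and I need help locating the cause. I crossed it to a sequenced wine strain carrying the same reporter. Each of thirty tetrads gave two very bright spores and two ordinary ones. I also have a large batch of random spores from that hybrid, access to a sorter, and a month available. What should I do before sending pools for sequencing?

The two-to-two segregation in every tetrad points to one locus of large effect. Extra rounds of unselected mating are meant for polygenic traits, where linked alleles pulling in opposite directions can hide one another. Their record across labs is mixed, so test them against a single cross if you ever map such a trait. Your locus is fully visible after one meiosis, and ordinary pooled mapping will find it.

Germinate the spores you have, collect haploids of one mating type, and sort about 100,000 cells from each of the two brightness classes, correcting for cell size. One sort should suffice. Sequence both pools, an unsorted sample, the mutant, and its progenitor.

Plot the allele frequency difference between the pools along each chromosome. Expect one dominant peak, where the bright pool carries almost exclusively laboratory alleles. Within it, look for a change present in the mutant but absent from its progenitor. Use the rest of the month to recreate that change in the progenitor and see whether the cells turn bright.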